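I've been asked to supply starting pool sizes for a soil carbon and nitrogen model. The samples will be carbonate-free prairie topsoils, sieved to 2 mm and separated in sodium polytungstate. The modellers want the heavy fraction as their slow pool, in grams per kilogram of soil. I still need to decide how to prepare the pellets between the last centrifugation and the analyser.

Inorganic carbon is the obvious worry, but these soils have no carbonates.

What bothers me more is that any desalting would mean throwing something away before reporting a total. Whatever is least firmly held tends to go too, and the remainder gets mistaken for the whole. It's like FALCON-Phase cutting off the sequence ends it can't align, so that a genome's two parental copies look more alike than they are.

For me, the offcuts would be organic matter in the rinse water. I'd hand over an undersized slow pool, and the model might simulate years of accumulation just to make up my loss.

With sodium-saturated pellets, three washes mean losing around a tenth of all the soil's carbon, so I won't wash. I'll first test the powder for carbon and nitrogen, since ordinary polytungstate can carry enough nitrogen to inflate the pool. With a clean batch, I'll aspirate, dry at about 50 °C, weigh, and homogenise everything. Each pool will be concentration times salt-inclusive mass, divided by starting dry soil mass.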